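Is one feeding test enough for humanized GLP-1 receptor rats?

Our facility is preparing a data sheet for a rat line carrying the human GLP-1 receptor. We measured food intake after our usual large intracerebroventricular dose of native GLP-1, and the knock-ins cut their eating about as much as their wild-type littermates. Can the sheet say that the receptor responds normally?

Not yet. You have excluded complete loss of function, but enough ligand, even native GLP-1, can make a less sensitive receptor respond fully.

Find the smallest reliably effective dose in wild-type rats using threefold steps. Compare both genotypes with vehicle, that dose and five times more GLP-1, then test the genotype-by-dose interaction on baseline-normalized intake. A deficit that the larger dose overcomes means reduced sensitivity. If both doses act maximally in both genotypes, go lower. The informative window can be narrow, so don't borrow doses from another receptor.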